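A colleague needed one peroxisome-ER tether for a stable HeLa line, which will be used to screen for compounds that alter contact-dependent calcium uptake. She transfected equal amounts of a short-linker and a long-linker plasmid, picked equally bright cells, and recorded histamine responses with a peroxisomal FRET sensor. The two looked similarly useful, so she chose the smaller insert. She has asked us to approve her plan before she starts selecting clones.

The screen depends on this choice, and the recordings cannot yet justify it. Native contacts can make two tethers look alike even when only one can restore uptake after those contacts are lost.

Before cloning, she should test both tethers and a non-bridging control under ACBD5 siRNA and control siRNA. The siRNA goes in 72 hours before imaging, and the plasmids 24 hours before. An immunoblot should confirm depletion, and faster peroxisome movement before stimulation should confirm detachment.

Equal brightness is also insufficient, because a linker can alter how much tether reaches peroxisomes and whether they gather near the nucleus. She should measure both, then compare cells with overlapping peroxisomal signal and position.

Next she should apply 100 µM histamine without external calcium, record baseline, peak and rise, and repeat with a cytosolic sensor. The deciding test is the interaction between tether and depletion across independent transfections.

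The supporting evidence is limited, so a pilot should establish whether either construct rescues enough for screening. Approval should wait for that answer.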